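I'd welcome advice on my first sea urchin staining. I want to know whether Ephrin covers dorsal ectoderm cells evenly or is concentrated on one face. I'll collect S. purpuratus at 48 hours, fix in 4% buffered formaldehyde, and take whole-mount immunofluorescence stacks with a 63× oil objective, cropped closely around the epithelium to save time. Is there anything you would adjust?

Where Ephrin appears in these images depends on how the embryo was fixed. With the cytoskeleton-stabilizing buffer PEM, most dorsal staining is on cytonemes, slender actin-containing extensions of the basal face. Standard buffered formaldehyde and cold methanol do not display them, though the support for that is limited and qualitative. You would still get good dorsal staining, with nothing to warn you that the map was incomplete.

Get a modified PEM fixative recipe from an established urchin protocol, as versions may not be interchangeable, and give the embryos 20 minutes in it. Wash with PBS, block, and label with anti-Ephrin and phalloidin, which lets you confirm actin in the stained extensions.

Choose sections that cut the epithelium in profile and use DIC to find its base. Cytonemes extend as far as 15 µm into the blastocoel, so your close crop would cut them off. Compare with the ventral side, whose cytonemes carry no Ephrin.

Change to PEM and widen the frame before you judge which face has the most ligand.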